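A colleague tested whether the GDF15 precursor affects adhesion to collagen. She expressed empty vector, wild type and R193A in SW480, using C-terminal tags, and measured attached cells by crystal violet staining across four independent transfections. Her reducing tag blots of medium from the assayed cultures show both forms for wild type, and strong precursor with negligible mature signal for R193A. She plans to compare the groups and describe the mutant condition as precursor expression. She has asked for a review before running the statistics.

Her plan is sound. A cleavage-site mutant can mislead when it is validated in one line and then used in another whose proteases still cut it, as happens with GDF15 R193A in Caco-2. Here the blots come from the medium of the very SW480 cultures she assayed. The wild-type lane shows that mature protein is detectable, and the mutant lane shows secreted precursor with negligible processing. She has no need for inhibitors or a second mutation, and can proceed with the ordinary analysis.

1. Subtract the absorbance of collagen-coated, cell-free wells from every reading, and confirm that the values lie within the assay's linear range.

2. Average the technical wells for each construct within each transfection. The independent transfections are the replicates, giving four values per construct.

3. Check the records for equal numbers of viable cells seeded, equal attachment times and consistent washing, since each affects how much stain remains.

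4. Fit an analysis of variance with construct as the factor and transfection day as a block. Inspect the residuals, and use log values if the scatter grows with the signal.

5. Make R193A against empty vector the primary comparison, because it addresses the effect of expressing precursor. Treat comparisons with wild type as secondary and adjust for multiple testing. The wild-type condition supplies both forms of the protein.

6. Plot every transfection and report the estimated difference with its confidence interval. If that interval is wide and includes zero, call the result inconclusive.

7. Place the medium blot beside the adhesion graph, so readers can see which forms were present.

If the mutant differs from empty vector, she can report an effect of expressing the R193A precursor on SW480 adhesion, as she intended.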